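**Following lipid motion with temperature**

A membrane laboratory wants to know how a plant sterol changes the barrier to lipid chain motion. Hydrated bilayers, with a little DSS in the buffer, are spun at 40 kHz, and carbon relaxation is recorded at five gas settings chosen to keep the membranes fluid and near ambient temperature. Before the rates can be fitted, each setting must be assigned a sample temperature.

The fitted barrier depends chiefly on the width of the temperature range, so that width needs independent confirmation. The customary standard, KBr, offers two thermometers that may differ by roughly 10 K in these conditions. Its T1 can make the range 50% too wide, removing about a third of the barrier, even when it reproduces the programmed steps. Those steps are no test, since the difference between gas and sample need not stay constant.

1. Reproduce the experiment's spinning rate and gas flows at no fewer than three settings, including both extremes. Work in kelvin, seconds and ppm.

2. Record the ⁷⁹Br shift of KBr, δ_ref, under slow spinning at a known temperature, T_ref. At full speed, correct each shift for field drift and calculate T = T_ref − (δ − δ_ref)/0.025.

3. Measure bromine recovery at the same settings and find T numerically from T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶. Results above about 296 K are extrapolations.

4. In the membranes themselves, measure the water shift against internal DSS and calculate T ≈ 96.9(7.83 − δ). If additives' hydroxyl signals obscure the water, substitute a sealed rotor of neat methanol. Its hydroxyl–methyl separation gives T = 409.0 − 36.54Δ − 21.85Δ² between about 180 and 330 K.

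5. Tabulate the absolute values and, separately, each method's warmest-minus-coldest difference. Accept the proton temperatures when a second method confirms that difference within about 1–2 K. Leave a dissenting method out of any average.

6. State the scale used and how far the others departed from it. Where no two agree, calculate the barrier on each and give the range. A barrier resting on T1 alone is provisional.

Laboratories do not all find this disagreement, so establish its size locally instead of borrowing a correction. External standards also miss radiofrequency heating of the buffer, which makes the internal water reading especially useful.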